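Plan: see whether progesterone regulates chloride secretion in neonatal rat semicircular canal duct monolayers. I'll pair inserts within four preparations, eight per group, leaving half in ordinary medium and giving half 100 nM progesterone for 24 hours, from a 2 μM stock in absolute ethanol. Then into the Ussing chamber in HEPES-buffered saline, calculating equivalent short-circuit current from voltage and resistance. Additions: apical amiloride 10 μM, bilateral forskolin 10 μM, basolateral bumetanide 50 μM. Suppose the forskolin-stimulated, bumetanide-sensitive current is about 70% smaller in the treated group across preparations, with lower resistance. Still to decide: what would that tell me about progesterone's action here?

I'll work out the dilution first, because the controls get only ordinary medium. Going from 2 μM to 100 nM is a twentyfold dilution, so the treated inserts spend 24 hours in medium starting at 5% ethanol, roughly 0.85 M. That is fifty times the usual 0.1% vehicle level, and the controls get none.

Could that account for a 70% loss of current? I think it easily could. Ethanol at that concentration disturbs membranes, tight junctions and transport proteins, and prolonged exposure can kill cells. Some will evaporate, but I can't count on that happening before damage is done. An injured monolayer would show both less secretion and lower resistance. By contrast, if progesterone simply closed chloride channels, I'd expect resistance to hold or rise. Consistency across preparations doesn't help, because every treated insert gets the same solvent dose.

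I also wonder about the solvents for amiloride, forskolin and bumetanide. With ordinary concentrated stocks, those exposures are brief, amount to a few tenths of a percent, and are the same in both groups, so they are unlikely to explain the difference. The bumetanide response supports identifying the current as NKCC1-dependent chloride secretion, but doesn't tell me why it fell.

So I'd read this result as most likely ethanol injury, from which nothing can be concluded about progesterone. I'd remake the stock at 1 mM and dilute it 1:10,000, giving 100 nM progesterone in 0.01% ethanol, and give the paired controls the same 0.01% ethanol. I'd also check resistance before and after treatment, along with viability. Merely adding a 5% ethanol control would leave me comparing two damaged epithelia. If the current still falls at the low, matched vehicle concentration with the barrier intact, that would support progesterone inhibiting cAMP-stimulated chloride secretion.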